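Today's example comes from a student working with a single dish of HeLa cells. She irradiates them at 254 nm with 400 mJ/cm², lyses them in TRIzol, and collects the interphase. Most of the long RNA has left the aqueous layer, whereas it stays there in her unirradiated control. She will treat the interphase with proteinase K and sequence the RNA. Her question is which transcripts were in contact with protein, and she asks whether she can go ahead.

You may remember that UV can be a poor choice with so few cells. It appears to attach only a small fraction of bound proteins to their RNA. When those proteins are what you want to identify, you lose most of your signal, and 10 minutes in 0.1% formaldehyde recovers much more.

But look at what she measures. She digests the protein away and sequences the RNA. A transcript needs only a few crosslinks to reach the interphase, however many other proteins fall off it. Her control shows that this shift has happened and that it depends on irradiation. Sparse protein capture therefore costs her little, and she has no reason to change crosslinkers.

She should proceed with UV as planned. She repeats the separation to wash out free RNA, digests with proteinase K, purifies the RNA, and prepares libraries alongside input and unirradiated controls, with independent replicates. She can then report which transcripts are enriched in the protein-bound fraction, without making any claim about how much protein she recovered.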